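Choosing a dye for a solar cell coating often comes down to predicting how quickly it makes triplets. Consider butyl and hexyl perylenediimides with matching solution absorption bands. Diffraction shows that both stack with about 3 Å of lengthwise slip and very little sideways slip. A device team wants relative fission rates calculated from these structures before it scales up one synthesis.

Keep at least ethyl groups in the dimer models, oriented as in the crystals. In such stacks, side chains can overlie the neighbouring π core, a contact that hydrogen and methyl caps erase. The spectrum barely notices, but the coupling V may rise or fall, by up to about twofold. Rates scale as V² exp(−ΔE/2kT), with ΔE the triplet-pair energy minus the singlet energy, so a fourfold error could select the wrong dye. Ethyl is only lightly validated. Check each coupling against full chains, lengthen the caps if necessary, and choose only when the gap clearly exceeds the remaining error.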